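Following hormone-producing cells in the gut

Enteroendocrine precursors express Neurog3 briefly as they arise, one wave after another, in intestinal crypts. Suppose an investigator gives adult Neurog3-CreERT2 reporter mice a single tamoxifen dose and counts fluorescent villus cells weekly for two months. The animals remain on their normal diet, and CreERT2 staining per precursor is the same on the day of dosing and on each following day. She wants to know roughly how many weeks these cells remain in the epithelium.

Analyse this as an ordinary pulse and chase. Count labelled cells per length of villus epithelium, average within each mouse, and plot the counts against time since dosing. The decline gives the approximate residence time, allowing a few days for labelling and maturation. Include vehicle controls, and score any fully labelled crypt-to-villus ribbons separately, since they indicate marked stem cells.

A dose date can be misleading when a transient driver strengthens while drug is still present. Later cells then make more recombinase and may be marked more completely than the cells the dose was aimed at. This is the likely reason that early induction of T-CreERT2 favours late mesoderm in embryos. Such cases call for a series of delayed doses, or for a driver that the later cells lack.

In these adult crypts, however, each day's precursors carry the same amount of CreERT2. Later arrivals have no advantage to offset the falling drug level, so labelling tails off as tamoxifen clears. The marked cells date from the few days around the dose, which is precise enough for an answer in weeks.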